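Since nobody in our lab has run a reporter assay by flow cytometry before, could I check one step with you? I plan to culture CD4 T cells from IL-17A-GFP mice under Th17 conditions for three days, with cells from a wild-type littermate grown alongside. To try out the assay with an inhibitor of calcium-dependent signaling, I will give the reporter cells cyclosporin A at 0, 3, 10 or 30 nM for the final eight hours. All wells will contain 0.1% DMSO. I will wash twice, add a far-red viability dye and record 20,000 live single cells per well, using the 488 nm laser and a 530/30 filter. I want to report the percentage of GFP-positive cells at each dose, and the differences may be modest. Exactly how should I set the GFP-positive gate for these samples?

Your gate has to separate GFP from the cells' own green fluorescence, so the choice of negative matters most. Activated T cells are larger and more autofluorescent than resting ones, but your littermate culture matches that. Your untreated reporter cells contain true positives and cannot define background.

Could treatment move that background? Cyclosporin A does not fluoresce appreciably under 488 nm light, DMSO is constant, and you wash twice. Dead cells will be excluded, and a far-red dye should contribute almost nothing at 530/30. The drug could alter cell size and thus autofluorescence. I would expect little change from eight hours at these doses, but a small shift could matter for modest differences, and only your reporter cells currently receive it.

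The GFP you detect also includes protein made before dosing. It commonly persists for a day or so, so a cell that has stopped transcribing IL-17A may still count as positive. No gate placement can correct that.

I would therefore use one fixed gate, set on wild-type Th17 cells given 0.1% DMSO and stained identically. Gate on forward and side scatter, generously including blasts, then singlets by forward-scatter area against height, then live cells. Plot GFP against forward scatter and draw the boundary just above the wild-type cloud, following its slope, so that 0.1% falls above it. That is 20,000 × 0.001 = 20 events. Copy this gate unchanged to every well, acquired in one session at the same detector settings, and report the wild-type percentage alongside your results.

As one precaution, give a wild-type well 30 nM cyclosporin A and confirm that it stays near 0.1%. Any shift shows how large a difference background alone could produce.

I am confident in this gate and expect that check to pass. I am much less sure you will see a dose response, because lingering GFP could leave the percentages nearly flat even if the drug works.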